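Things that stick together get counted together. Dental biofilms stressed with caffeine, for example, resist the sonication that breaks untreated films apart. Each leftover lump should grow into just one colony, making caffeine seem more lethal than it is. Any treatment that changes grouping can distort the count used to judge it.

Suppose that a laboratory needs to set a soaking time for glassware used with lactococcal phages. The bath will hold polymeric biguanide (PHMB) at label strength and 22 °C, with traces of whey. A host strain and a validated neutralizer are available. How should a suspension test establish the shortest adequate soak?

Here too, the agent being judged could alter how many survivors make up each countable object. A plaque corresponds to the colony, and a phage aggregate to the lump. An early dip in plaques could thus lead to a soak that leaves glassware infectious.

PHMB can aggregate phages without destroying them, however sound the neutralizer. Biofilm workers can sonicate longer, but no dispersal method is validated here, so test for consistency. Sample at 0, 2, 10, 20 and 30 minutes, dilute 50-fold into neutralizer, and plate successive tenfold dilutions. Counts should drop tenfold per step, and titers should never rebound beyond a water control's scatter. If either test repeatedly fails, set no soak time from these data. If both pass, seek electron microscopy before treating the plaque loss as kill.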